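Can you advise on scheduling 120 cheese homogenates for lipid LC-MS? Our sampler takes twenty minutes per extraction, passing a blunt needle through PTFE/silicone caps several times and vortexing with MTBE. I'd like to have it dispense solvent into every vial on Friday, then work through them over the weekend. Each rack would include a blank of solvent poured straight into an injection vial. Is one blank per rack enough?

Both the timetable and the blanks depend on a seal that gets holed and then splashed. Solvent passes through a damaged lining and extracts the layer behind, and a control spared that treatment cannot reveal it.

Your cheese extracts will acquire polysiloxanes from silicone exposed by cracked PTFE. The poured blanks will miss them, however many you include, so cap-derived peaks could pass as cheese components while suppressing real ones.

Change the closure first, and build the schedule around it. Use PTFE discs with no elastomer, which should leave about one percent of the polysiloxane signal or less, and a conical side-port needle, since coring by a blunt one could clog an unattended run. Pierced discs remain open, so drop the Friday dispensing. Add labeled standards beforehand, hold the racks at about 4°C, and finish each vial promptly after its first puncture. Weigh pierced trial vials to find an acceptable waiting time. One blank per rack is then a reasonable start, provided it undergoes every puncture and vortex that the cheese does.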